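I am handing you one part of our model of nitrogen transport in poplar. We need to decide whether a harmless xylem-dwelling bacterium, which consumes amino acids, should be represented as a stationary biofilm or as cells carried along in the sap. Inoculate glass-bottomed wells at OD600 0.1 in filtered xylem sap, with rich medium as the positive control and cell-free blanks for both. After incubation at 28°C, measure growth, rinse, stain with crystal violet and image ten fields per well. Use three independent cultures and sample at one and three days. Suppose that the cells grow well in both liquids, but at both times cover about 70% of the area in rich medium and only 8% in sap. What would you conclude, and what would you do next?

The tempting reading is that this bacterium can form a biofilm but stays suspended in sap. Could the low coverage just reflect starvation? The cells grow well in both liquids, so I can drop that. Slow attachment seems unlikely too, since nothing changes between one and three days. Stained residue could inflate the rich-medium figure, but the blanks would reveal it.

What am I actually measuring, though? It is whatever remains on glass after a rinse. The glass is there for imaging, yet it is also the only surface I score. A xylem vessel offers lignified cellulose walls and pit membranes, and bacterial adhesins that bind those polymers need not bind silica. Cells in sap could be fully equipped to settle on a vessel and still wash off my wells.

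Does the positive control answer that by showing that glass is acceptable? I don't think it does. Rich medium supplies peptides and other material that adsorb to glass, and its salts screen the repulsion between negatively charged cells and a negatively charged surface. Xylem sap is generally far more dilute. Changing the liquid therefore changes the surface and its stickiness as well as the diet. I could get 70% against 8% without any switch in lifestyle, and more wells would only reproduce the gap.

I am confident that the cells are poorly retained on glass in sap, but I can't tell what they do in a tree. Even 8% coverage could represent most of the population once flow carries the suspended cells away. That matters because attached cells would make a local amino acid sink, whereas travelling cells would carry their nitrogen upwards.

I'll leave the model's representation undecided and put the question to real vessel walls. I'll inoculate fresh poplar stem segments, perfuse them with filtered sap at a natural flow rate, and compare cells leaving in the outflow with cells seen attached in sections at one and three days. If a growing population persists on the walls, I'll model it as stationary, and if the walls stay largely bare while cells pass through, as carried.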